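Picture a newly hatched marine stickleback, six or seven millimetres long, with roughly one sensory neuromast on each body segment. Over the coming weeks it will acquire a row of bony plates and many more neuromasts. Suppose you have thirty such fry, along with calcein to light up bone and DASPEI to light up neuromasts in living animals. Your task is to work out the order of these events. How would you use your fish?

Reserve six for repeated calcein imaging, and double stain each of the other twenty-four just once. The six live individually from a week after hatching and spend 10 minutes in 0.2% calcein weekly, followed by two washes. Their plates tell you how to pace your sampling of the rest, about three a week from hatchling to fully plated. Each sampled fish gets calcein and, a day or two afterwards, 15 minutes in 0.025% DASPEI. You rinse it, image it and retire it.

Why not watch both structures in all thirty? Calcein bears repetition, but DASPEI reportedly starts missing neuromasts in fish that have had it before. Remember that a plate's first neuromast normally drops out of sight. When a spot vanishes, you would not know whether the animal or the staining had changed.

So line up your sampled fish by plate count and infer the sequence across them. Expect bone around the original neuromast, then new neuromasts above and below. That order does not prove cause.

Findings on restaining vary among laboratories. Check yours by comparing repeatedly stained fish with newly stained, stage-matched siblings over the entire series.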